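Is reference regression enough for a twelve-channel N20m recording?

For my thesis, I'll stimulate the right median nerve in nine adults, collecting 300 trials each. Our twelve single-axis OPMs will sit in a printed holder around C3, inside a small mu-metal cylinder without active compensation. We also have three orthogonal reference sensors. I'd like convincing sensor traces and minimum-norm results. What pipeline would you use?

Best answer: Add first-order homogeneous field correction (HFC), and don't abandon it when your N20m drops by about half. It strips out uniform-looking fields of any origin, and in your setup it generally raises sensor and source signal-to-noise ratio (SNR). Source amplitudes fall only a little. With regression alone, expect roughly a third of the best source SNR you could have had, peaking too far back.

Notch the mains, filter at 3–150 Hz, drop bad channels, regress the references, apply HFC and epoch. Stick to first order, which costs three spatial dimensions. Second order costs eight of your twelve, and its effect here isn't established.

Then rerun with HFC off, changing nothing else. In each adult, find the top sensor and source region by SNR = |peak mean − baseline mean| / baseline SD. Use a 3 ms peak window and a −0.2 to −0.1 s baseline.

Keep HFC if SNR is generally higher and peaks at sensible sites across your group. Show both versions if the picture is mixed, and otherwise drop it.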